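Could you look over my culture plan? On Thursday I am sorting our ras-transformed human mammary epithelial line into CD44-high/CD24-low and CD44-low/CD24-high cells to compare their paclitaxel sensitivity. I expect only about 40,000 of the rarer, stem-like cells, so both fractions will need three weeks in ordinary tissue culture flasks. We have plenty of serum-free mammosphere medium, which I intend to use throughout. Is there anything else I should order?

Order serum. In mammosphere medium, attached stem-like cells can produce epithelial CD44-low/CD24-high progeny within two weeks, while sorted non-stem cells die. You could end up dosing a mixture with no comparator.

Sort to above 99.5% purity, then grow both fractions attached in DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Both phenotypes can last about a month this way. Experience differs between labs, so check CD44 and CD24 against parental cells weekly and on the day you add paclitaxel.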